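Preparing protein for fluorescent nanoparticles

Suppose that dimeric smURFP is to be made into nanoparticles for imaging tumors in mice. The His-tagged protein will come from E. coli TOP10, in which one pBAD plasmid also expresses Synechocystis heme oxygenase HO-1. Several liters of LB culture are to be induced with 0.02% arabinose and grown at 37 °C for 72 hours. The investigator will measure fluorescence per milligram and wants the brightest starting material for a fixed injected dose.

A smURFP preparation is a mixture of chains with and without biliverdin, and their proportions can shift severalfold with induction strength. Both kinds bind nickel resin and look alike on a Coomassie-stained gel. Inducing hard and trusting heme oxygenase can therefore give abundant, pure protein that mostly adds dark mass to the particles.

The main remedy is to reduce arabinose from 0.02% to 0.002%. In this expression system, doing so can raise the loaded share from about 20% to about 90%, although these values are still provisional. Rapid synthesis may outpace the biliverdin supply, or strong induction may give protein that attaches the chromophore poorly. Gentler induction helps in either case.

Begin with a small culture at each concentration. Purify them identically, then determine total yield and the ratio of absorbance at 642 nm to that at 280 nm. A higher ratio indicates better loading. Where the absolute fraction is required, use intact-protein LC-MS, which distinguishes loaded and empty chains by mass. Some loss of yield should be expected, and only the pilot will show how much.

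A mostly loaded preparation can then be taken close to saturation, with both sites filled in nearly all dimers. Combine 40 µM purified, weakly induced smURFP with 400 µM biliverdin in PBS containing 10% fetal bovine serum, shake for 24 hours at 37 °C, and repurify on nickel resin to remove unbound biliverdin. Whether poorly loaded, strongly induced stock responds similarly is an open question. Treat such stock in bulk only after a repurified aliquot shows a substantially higher ratio and LC-MS confirms covalent attachment.

For the nanoparticles, choose 0.002% arabinose if the pilot shows better loading at a workable yield, and add the incubation before formulation if the dose limit calls for nearly full occupancy.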